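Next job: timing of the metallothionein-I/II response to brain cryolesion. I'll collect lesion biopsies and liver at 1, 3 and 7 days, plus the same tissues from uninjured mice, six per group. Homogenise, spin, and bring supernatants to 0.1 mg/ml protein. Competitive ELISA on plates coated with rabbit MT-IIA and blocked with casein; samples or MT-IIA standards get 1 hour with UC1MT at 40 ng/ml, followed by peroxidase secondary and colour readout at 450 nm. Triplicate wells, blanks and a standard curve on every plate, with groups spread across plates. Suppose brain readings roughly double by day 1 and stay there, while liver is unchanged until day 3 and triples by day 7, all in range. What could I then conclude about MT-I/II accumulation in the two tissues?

If this gave you a wrong answer despite good blanks and curves, the likeliest hidden step would be antibody binding in tissue extract. Anything that reduces UC1MT binding to the plate reads as more metallothionein, and clean standards cannot reveal that. To create your pattern, though, the interference would need to change with injury and follow a different schedule in each organ. At 0.1 mg/ml the extracts are heavily diluted, and each tissue is compared with itself, so I think that is unlikely. Serial dilution and spike recovery on pooled injured and uninjured extracts would confirm the fold changes.

The lesion biopsies also contain leaked plasma, including mouse IgG that your secondary could recognise. Little should remain on a casein-blocked, washed plate, and any that did would add colour and lower your estimate. Plasma protein would likewise dilute metallothionein per milligram. Both would tend to understate the brain rise.

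Finally, uninjured controls leave anaesthesia and surgery in the comparison. That limits attribution to brain damage specifically, although brief surgical stress is a poor explanation for a liver rise that peaks so late.

You could conclude that after the cryolesion procedure, MT-I/II protein accumulates early at the lesion, roughly doubling by day 1 and staying elevated, while liver accumulation is delayed and reaches roughly threefold by day 7. These are relative changes in combined MT-I/II per unit of soluble protein. They do not show that the liver has peaked, or that the protein moves between the organs.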